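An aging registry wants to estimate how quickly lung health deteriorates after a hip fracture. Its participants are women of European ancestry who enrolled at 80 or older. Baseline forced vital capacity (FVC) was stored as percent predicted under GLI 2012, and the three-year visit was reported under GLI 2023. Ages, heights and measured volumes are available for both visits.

A group with constant weight w and count n(age) supplies the share w × n(age) / Σ[w × n(age)] of a pooled reference. If larger-lunged groups gain share with age, the refitted curve can flatten, unbounded by earlier group predictions.

This plausibly explains, though without confirmation by refitting, why GLI 2023 FVC overtakes the 2012 European prediction at about 78 in women and 91 in men of average height.

Since percent predicted = 100 × FVC / prediction, switching alone mimics deterioration here. Rescore both visits under each equation, calculate change within each, and report both if conclusions differ.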